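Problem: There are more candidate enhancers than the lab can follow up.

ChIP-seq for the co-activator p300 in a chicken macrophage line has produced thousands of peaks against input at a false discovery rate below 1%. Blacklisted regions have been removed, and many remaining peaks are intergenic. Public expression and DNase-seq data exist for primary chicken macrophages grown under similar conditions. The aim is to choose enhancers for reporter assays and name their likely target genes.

A list based on significance alone would overstate both enhancers and targets. Even at this threshold, a quarter or more of peaks can lie in closed chromatin, mostly far from promoters, and these usually fail validation.

Remedy: Reduce each peak to its most enriched 250 bp and keep it only if that window directly overlaps a DNase-sensitive region. The primary macrophage map is a close enough relative. Save the rejected peaks. Some may be real, and direct testing has been limited, so compare 10 to 15 from each group by qPCR in two independent ChIPs.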